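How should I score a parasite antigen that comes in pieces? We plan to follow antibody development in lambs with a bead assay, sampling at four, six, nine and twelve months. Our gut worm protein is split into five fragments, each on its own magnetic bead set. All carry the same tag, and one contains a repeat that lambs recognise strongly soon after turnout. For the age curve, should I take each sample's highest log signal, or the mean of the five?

Best answer: Your first option lets the strongest part speak for the whole. Whenever that part reaches its limit early, the summary stops moving, however much the weaker parts grow beneath it.

Your repeat could do this. If its signal has levelled off by four months, through biology or the assay's ceiling, you would report a finished response while the lambs were still acquiring antibodies to the other regions. The repeat would win at every bleed, so checking for a change of winner would reveal nothing. For worm antigens on beads this is only a suspicion, but your data can settle it.

Within each lamb, correlate the normalised log signals of every fragment pair across bleeds, then average over pairs and lambs. Plot all five fragments against age, and inspect the raw fluorescence for saturation. If they move in parallel, either score will do. If the repeat stays high and flat while the rest climb, use the mean of all five log signals, repeat included, at every age. A rise of one log unit in the other four then appears as 0.8, where the maximum would show zero.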